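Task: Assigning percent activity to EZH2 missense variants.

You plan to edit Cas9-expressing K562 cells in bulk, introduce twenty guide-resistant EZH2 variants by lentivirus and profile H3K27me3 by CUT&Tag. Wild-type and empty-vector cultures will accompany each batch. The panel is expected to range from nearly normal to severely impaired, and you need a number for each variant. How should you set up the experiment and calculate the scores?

Each culture's signal combines the variant's own activity with a background, and that background can depend on whether EZH2 protein has been supplied. In bulk K562 knockouts at day 14, empty vector retains more H3K27me3 by CUT&Tag than catalytically dead EZH2 Y731F. For variants that share the dead protein's background, an empty-vector zero subtracts too much. Weak variants can then look inactive, and inactive ones score below zero.

1. Add a Y731F rescue to every batch and keep the empty vector. This is the essential change. Only the insert should differ between arms.
2. Transduce all arms together. A working recipe for 30,000 cells is 200 µl guide virus plus 200 µl rescue or empty-vector virus in 700 µl with 8 µg/ml polybrene. Add 10 µg/ml puromycin on day 2, sort for matched expression on day 7 and harvest on day 14.
3. Check that each variant expresses and assembles into PRC2 normally. Report failures separately, since they may not share the dead rescue's background.
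4. From normalized signal S, calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).
5. Put empty vector through the same formula. Its distance above zero is the gap under your conditions.
6. If you need the cause, deplete EZH1 in both baseline arms and confirm its loss. A gap that closes points to compensation by this paralog. One that persists points to leftover EZH2 being suppressed, or to another effect of the dead protein. The dead rescue is a useful control under either explanation, so scoring need not wait.

When the two baselines agree, use either. When empty vector is higher, define 0% with Y731F and list the empty-vector value next to the variant scores.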